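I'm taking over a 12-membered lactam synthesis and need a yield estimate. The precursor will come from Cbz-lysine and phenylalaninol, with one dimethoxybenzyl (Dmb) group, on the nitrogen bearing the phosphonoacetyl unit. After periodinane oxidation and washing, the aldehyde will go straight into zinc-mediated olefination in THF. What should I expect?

Such aldehydes can deteriorate on storage, but mine will be used at once. I do have a bulky folding group in a chain whose ends must meet, and that can backfire if it guards the atom to be attacked. In these lactams, Dmb on the amide beside the aldehyde can halt closure, probably by congestion.

That requires Dmb on the amino alcohol's nitrogen, however. Mine shares a nitrogen with the phosphonoacetyl group, which puts it at lysine's ε-position and leaves the central amide as NH. This is the favourable placement, obtained by reductive amination before acylation.

I'll proceed as written, adding the aldehyde over two hours to reach 5 mM and stirring overnight, and I'll expect around 80%.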